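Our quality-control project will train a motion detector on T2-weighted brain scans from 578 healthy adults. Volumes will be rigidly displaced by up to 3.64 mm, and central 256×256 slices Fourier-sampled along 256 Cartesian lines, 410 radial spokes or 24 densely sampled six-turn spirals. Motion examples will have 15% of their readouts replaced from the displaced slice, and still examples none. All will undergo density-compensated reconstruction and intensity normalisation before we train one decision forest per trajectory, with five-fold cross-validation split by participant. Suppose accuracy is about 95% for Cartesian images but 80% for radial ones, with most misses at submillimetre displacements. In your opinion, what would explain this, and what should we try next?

Radial and spiral reconstruction can produce streaks and blur even without motion, so the first question is whether these could confuse the detector. They would need either to differ between the classes or to be strong enough to bury the motion signal. Here, still and motion examples pass through the same reconstruction, and each trajectory has its own forest, so reconstruction artefacts carry no information about the label. The 410 spokes also meet the Nyquist requirement for a 256 matrix, about 402, and the spirals are densely sampled. With density compensation, residual artefacts should be small and are an unlikely explanation for a 15-point gap.

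The likely explanation is radial sampling's tolerance of motion. Each Cartesian line is the only measurement of its part of k-space, so replacing lines creates abrupt phase inconsistencies and recognisable ghosts along the phase-encoding direction. Every radial spoke crosses the centre, where the displaced 15% are averaged with the consistent 85%. The remaining error spreads into faint streaks and slight blur. At submillimetre displacements, the image barely changes compared with the anatomical variation between participants, which fits where your misses occur.

Next, plot sensitivity against displacement for each trajectory, and against image error relative to the matching still reconstruction. If the missed radial scans are practically undamaged, define quality-control failure by image degradation. If those small movements must be detected, add features from the raw readouts, such as inconsistency between neighbouring spokes or shifts in projection centre of mass.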